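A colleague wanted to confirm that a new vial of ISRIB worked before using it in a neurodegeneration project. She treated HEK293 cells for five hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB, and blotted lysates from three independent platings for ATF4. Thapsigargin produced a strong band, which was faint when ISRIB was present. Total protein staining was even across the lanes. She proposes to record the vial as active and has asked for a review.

Her reading is sound, and the ATF4 blot is a suitable test.

The occasion for doubting such a blot is when it comes from neurons. In primary rat cortical neurons at these doses, ISRIB can partly restore protein synthesis while leaving ATF4 nearly intact, so a good vial can look dead. Evidence for that behavior is limited and differs between labs, and anyone working with neurons should check it by measuring both ATF4 and translation. Her lysates, however, came from HEK293 cells. In this line ISRIB blocks ATF4 induction, so a faint band is just what active drug should give.

She can finish the analysis in the ordinary way.

1. Choose an unsaturated exposure, since a saturated thapsigargin band would distort the comparison.
2. Subtract local background from each ATF4 band, and divide by the total protein signal for that lane.
3. Confirm that thapsigargin raised ATF4 clearly above vehicle in every plating. Without a clear induction, there is nothing to reverse.
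4. For each plating, calculate the fraction reversed as (thapsigargin − thapsigargin with ISRIB)/(thapsigargin − vehicle). A value near one means that ATF4 returned to baseline, while a value near zero means that it stayed induced.
5. Report all three values with their mean, and record the lot number, cell line, doses, and treatment time.

She does not need to stain for cell types, because there are no neurons here to distinguish from other cells. Nor does she need a translation assay or a PERK inhibitor control to interpret a band that has already fallen as expected. Provided that the densitometry agrees with what she sees, she should enter the vial as active in HEK293 cells and release it for use.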